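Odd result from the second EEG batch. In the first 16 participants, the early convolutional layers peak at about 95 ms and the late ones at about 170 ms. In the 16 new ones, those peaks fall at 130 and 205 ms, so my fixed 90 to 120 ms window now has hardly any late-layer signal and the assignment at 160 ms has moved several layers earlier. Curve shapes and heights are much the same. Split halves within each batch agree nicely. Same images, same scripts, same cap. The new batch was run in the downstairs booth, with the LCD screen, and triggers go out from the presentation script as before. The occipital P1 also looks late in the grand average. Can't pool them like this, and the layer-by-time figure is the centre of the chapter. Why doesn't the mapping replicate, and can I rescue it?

Your mapping probably does replicate. Both peaks moved by 35 ms and the P1 is late too, which points to the LCD showing images after the trigger goes out.

Tape a photodiode at the stimulus position and record a few hundred trials against the triggers in each booth. If the delays differ by about 35 ms, shift each batch's events by its measured lag, re-epoch and pool, keeping your original window. A few milliseconds of jitter is harmless. Measure before anyone changes the monitor settings.

If the screens match, compare amplifier filters and trigger delays. If the original setup is gone, align the batches by their grand-average P1 latencies, which avoids aligning on the model fits themselves. Report the correction and treat absolute latencies as approximate. The 75 ms gap between early and late layers already holds in both batches.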